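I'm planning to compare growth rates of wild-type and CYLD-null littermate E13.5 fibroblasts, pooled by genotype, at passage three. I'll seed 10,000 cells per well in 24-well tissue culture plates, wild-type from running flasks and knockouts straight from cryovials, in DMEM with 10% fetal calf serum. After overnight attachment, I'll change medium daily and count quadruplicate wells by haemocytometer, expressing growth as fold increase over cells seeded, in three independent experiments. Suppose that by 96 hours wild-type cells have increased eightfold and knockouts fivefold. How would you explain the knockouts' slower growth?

Your knockouts go into the wells straight from thawing, while the wild-type cells come from growing cultures, so genotype is completely confounded with recovery from freezing. Freshly thawed fibroblasts often attach less efficiently and can take a day or so to resume dividing. Because you divide by cells seeded, both effects will look like slower growth.

They are easily large enough to explain this result. Eightfold is three doublings and fivefold is about 2.3. If the knockouts attached and survived at roughly 60 to 65% of the wild-type level, identical division rates would give your numbers. So would an extra lag of roughly 22 hours. Three experiments would simply reproduce the same bias, so I wouldn't attribute the difference to CYLD loss.

Thaw both genotypes together, grow them for a few days, and seed at matched passage and confluence. Count attached cells the next morning as your baseline, then compare the slopes of log cell number during exponential growth. A difference that persists then would support an effect of genotype.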